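A single band can hold several molecules, and it tends to be named after the most familiar. When the protease SPRTN trims a tiny piece from histone H1, the remainder can migrate with intact H1 and still bind most of the same antibodies. The sample looks uncut, because the assay reads only what the two forms have in common.

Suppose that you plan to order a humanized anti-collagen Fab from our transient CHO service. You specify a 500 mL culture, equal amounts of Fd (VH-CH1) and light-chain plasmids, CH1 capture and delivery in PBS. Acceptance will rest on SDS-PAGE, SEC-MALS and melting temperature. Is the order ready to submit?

Your tests likewise read properties common to related forms, so they would merge those forms into one result. Just as trimmed histone counts as intact, Fd–Fd would count as Fab, and our certificate would overstate purity.

Some humanized heavy chains escape the chaperone BiP and are secreted as stable, disulfide-linked homodimers even when light chain is co-transfected. These bind CH1 resin and can pass all three tests. Because the difference lies in pairing, with no released piece to detect, please add non-reduced intact LC-MS. Send both chain sequences so that we can calculate the Fd–light, Fd–Fd and light–light masses. If Fd dimer appears, we will raise the light-chain plasmid and recheck mass and binding before release.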